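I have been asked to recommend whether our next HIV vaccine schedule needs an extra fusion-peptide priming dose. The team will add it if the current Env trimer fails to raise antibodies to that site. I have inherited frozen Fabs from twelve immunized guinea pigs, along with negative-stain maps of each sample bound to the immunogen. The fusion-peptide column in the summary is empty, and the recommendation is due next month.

My recommendation hangs on that empty column, so what does it establish? Only that nothing showed on one trimer. Twelve animals agreeing does not help if the probe has the same blind spot for all of them. A subdominant gp41 response might appear on a related trimer that loses the strain-specific binders, although that explanation is untested.

I therefore need a stable, native-like trimer these animals never received, with the fusion peptide conserved and serum binding confirmed by ELISA. I will split every Fab sample between that trimer and the immunogen, incubating 0.5–1 mg Fab with 15 µg trimer overnight in separate tubes. After size exclusion, I will collect similar particle counts and score epitopes and disassembly. Rerunning the immunogen also checks sampling variation, which matters because support for this approach is slim.

Each animal gets credit for sites seen on either probe. If fusion-peptide antibodies appear, our question becomes whether to strengthen an existing response. Otherwise, I will check binding to an epitope mutant before recommending the extra dose.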